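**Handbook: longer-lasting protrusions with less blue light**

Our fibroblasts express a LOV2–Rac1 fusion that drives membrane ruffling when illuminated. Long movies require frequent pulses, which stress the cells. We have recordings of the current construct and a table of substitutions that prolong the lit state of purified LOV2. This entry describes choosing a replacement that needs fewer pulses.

1. **Build several candidates and expect more activity in darkness.** Mutations that alter recovery in either direction often damage caging, possibly by loosening the dark fold. Simply swapping in the slowest could leave Rac1 constantly active.
2. **Score unlit cells beside the parent.** Match expression, culture time and temperature, and filter blue from the transmitted light. Report dark ruffling separately, because normalizing each movie to its first frame hides leak.
3. **Illuminate matched dishes.** Discard leaky or unresponsive variants now, since their timing is of no use.
4. **Time the survivors.** Measure how ruffling subsides after one pulse, relative to the parent. A tenfold change in purified LOV2 may shrink to twofold or so in a fusion.
5. **Lengthen the dark gaps gradually.** A useful slow variant sustains ruffling across gaps where the parent fades. Set the schedule from this result.

The evidence for leak is narrow and laboratories disagree, so let steps 2 and 3 decide whether it applies to this construct.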